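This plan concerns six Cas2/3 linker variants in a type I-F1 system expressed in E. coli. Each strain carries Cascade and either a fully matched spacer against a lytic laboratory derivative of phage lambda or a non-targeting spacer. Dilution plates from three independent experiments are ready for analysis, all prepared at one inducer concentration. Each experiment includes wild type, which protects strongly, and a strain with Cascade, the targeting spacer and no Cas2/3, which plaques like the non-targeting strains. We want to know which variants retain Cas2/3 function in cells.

A plaque forms when a phage escapes the host's defence and spreads through the lawn, so plaque counts reflect whatever stops that spread. Sometimes Cascade binding is sufficient. Type I-F1 Cascade can suppress the single-stranded DNA phage M13 without Cas2/3, and inactive variants then look like wild type. That situation calls for plasmid transformation scored against Cascade alone.

Here, the strain with targeting Cascade and no Cas2/3 is fully susceptible. Protection against this phage, with this spacer and expression level, depends on Cas2/3. We will therefore analyse the plaques in the ordinary way.

1. We will count plates with well-separated plaques and calculate each titre as plaques divided by the product of plated volume in millilitres and dilution, expressed as a fraction.

2. Within each experiment, we will divide each targeting strain's titre by that of its non-targeting partner to obtain efficiency of plating. Where no plaques appear, we will report a detection limit.

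3. We will take the base-ten logarithm of each efficiency and show the individual values, mean and scatter. Independent experiments will be the replicates.

4. We will compare each variant with wild type and the strain lacking Cas2/3. A variant near wild type retains function in this assay, one near an efficiency of one gives no detectable protection, and one clearly between them is partly impaired. Variants that differ by less than the scatter, or that all fall below the detection limit, will remain unranked.

5. We will report the outcome as Cas2/3-dependent interference. A loss of protection will not be assigned to a particular biochemical step, since poor folding, recruitment, unwinding or cutting could each cause it.

The existing plates are sufficient for this question. If we later change the phage, spacer or induction level, we will check again that protection disappears without Cas2/3.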